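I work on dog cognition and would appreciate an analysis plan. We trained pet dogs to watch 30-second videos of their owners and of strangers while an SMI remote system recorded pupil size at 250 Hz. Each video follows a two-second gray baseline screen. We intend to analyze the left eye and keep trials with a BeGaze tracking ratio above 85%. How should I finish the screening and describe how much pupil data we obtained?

Treat that 85% only as a first screen. SMI does not subtract blink-labeled time from its ratio, and there appears to be no ceiling on how long a detected blink can be. If a dog turns away, the whole gap may be filed as a blink. A video rated 98% could be missing more than ten of its thirty seconds in the left eye.

Start by exporting timestamps, pupil diameters and event labels for each eye. Base decisions on the left, since a turned head can hide just one eye.

The most important step comes before any smoothing or interpolation. Count the samples that have a positive diameter and are not labeled as blinks. Divide by 250 to get measured seconds, then by 30 to get coverage. Also find the longest blink in each trial. Excluding trials with one above 5,000 ms is a lenient opening rule, but look at coverage too, because repeated glances away add up.

Screen the gray baseline separately, as an error there affects the entire corrected response. Begin by requiring 200 or more valid samples and no blink longer than 500 ms.

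Then trim 100 ms before and after each blink, do your other cleaning, and count again for usable seconds. Your paper should give the median and minimum of both measured and usable seconds for retained trials, and the number each rule removed. Allow for losing a substantial share of the trials that passed your first screen.

This advice rests on limited evidence from head-free RED250 recordings, so I can't say how large the discrepancy will be in dogs. Tune the thresholds to their blink durations and coverage. Plot coverage against the ratio, and inspect mismatches with blink labels drawn over both pupil traces. Brief gaps in both eyes look like real blinks, while prolonged or one-sided gaps suggest lost tracking.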